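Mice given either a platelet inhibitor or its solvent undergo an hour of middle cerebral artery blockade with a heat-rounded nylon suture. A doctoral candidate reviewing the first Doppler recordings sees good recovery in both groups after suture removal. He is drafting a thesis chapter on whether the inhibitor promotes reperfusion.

**1. Can he call the inhibitor ineffective?**

He cannot yet. Plain sutures block flow mostly by filling the vessel, so controls recover too well to reveal much benefit.

**2. What should he change?**

He should deposit about 5 µg of platelet-activating fibrillar collagen on each rounded suture by repeated dipping in a 1 mg/ml suspension and air-drying. The aim is a treatable obstruction that persists after removal.

**3. How will he know it worked?**

The approach has little validation, so he should confirm that solvent-treated mice stay underperfused with coated sutures compared with plain ones of equal diameter.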